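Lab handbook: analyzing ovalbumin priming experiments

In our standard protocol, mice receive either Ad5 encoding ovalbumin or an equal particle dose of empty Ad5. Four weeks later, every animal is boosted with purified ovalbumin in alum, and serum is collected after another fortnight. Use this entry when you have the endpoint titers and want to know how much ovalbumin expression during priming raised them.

The boost is purified protein, so it needs no adenovirus for delivery.

1. Keep empty Ad5 as the comparator. Anti-vector immunity usually suppresses a later Ad5 vaccine, but this schedule has none.
2. Subtract the control's mean log titer from the primed group's. Matched vector exposure makes this the antigen's contribution.
3. Back-transform the difference and its confidence interval, because fold changes are easier to interpret.
4. Revisit the design only if the boost becomes Ad5. Then use buffer-first controls and measure the vector's effect, which varies among laboratories.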